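When an effect disappears, how do I know what I took away? I've been reading about PF-4708671, which stops the kinase S6K1 working but also raises its phosphorylation. Tubulin acetylation falls, possibly because the dephosphorylated kinase has a separate, non-catalytic role. So the drug can't prove that catalysis matters.

Then there's ASIC3, an acid-gated channel. Amiloride changes the pH at which it desensitises, and certain mutations on its outer surface abolish that change. They look like binding-site mutations, but they alter the untreated channel too, and may really disrupt gating. Neither explanation is settled, but each intervention touches more than the property under test.

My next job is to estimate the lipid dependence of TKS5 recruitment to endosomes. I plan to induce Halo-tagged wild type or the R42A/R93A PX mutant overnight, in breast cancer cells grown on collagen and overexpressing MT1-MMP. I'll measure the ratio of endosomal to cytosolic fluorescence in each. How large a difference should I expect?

I'm also proposing to name a cause from a single perturbation, without measuring what it ought to leave alone. Where functions depend on common parts, the observed defect can contain several losses, all entered under one heading.

My heading would be lipid binding, where the others had catalysis or drug binding. The extra loss is the PX domain's association with MT1-MMP. So I expect endosomal enrichment to vanish, and it would be wrong to call that complete lipid dependence.

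I have an advantage over the inhibitor users, because my tool comes apart. R42A destroys detectable phosphoinositide binding and leaves association, so it should lower enrichment only slightly. R93A leaves most lipid binding but destroys association, so it should resemble the double mutant. I'll build both, run lipid strips and MT1-MMP co-immunoprecipitations, and image at comparable induction with MT1-MMP held constant. My lipid estimate will come from R42A, provided that it still brings down the partner.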